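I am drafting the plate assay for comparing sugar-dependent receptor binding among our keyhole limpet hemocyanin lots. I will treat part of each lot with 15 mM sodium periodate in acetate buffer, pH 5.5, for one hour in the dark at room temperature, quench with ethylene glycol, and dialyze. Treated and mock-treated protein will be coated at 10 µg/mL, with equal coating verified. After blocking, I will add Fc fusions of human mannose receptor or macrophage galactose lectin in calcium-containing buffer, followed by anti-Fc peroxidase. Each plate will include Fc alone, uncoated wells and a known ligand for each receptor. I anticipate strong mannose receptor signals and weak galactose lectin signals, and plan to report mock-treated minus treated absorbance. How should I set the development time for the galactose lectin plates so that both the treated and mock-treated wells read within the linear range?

Development has to stop before the brightest wells saturate, so which wells will those be? Periodate opens sugar rings that have adjacent free hydroxyls. That destroys the terminal mannose and fucose recognized by the mannose receptor, and on those plates the mock-treated protein should be brighter. The galactose lectin prefers terminal GalNAc, using its free 3- and 4-hydroxyls, so any GalNAc already exposed will be destroyed too. If your expectation of weak binding is right, though, there is little of that to lose.

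Hemocyanin also carries GalNAc capped at position 3 by galactose or fucose. That substitution both hides it from the lectin and protects it from periodate, while the cap is readily oxidized. Wherever the damaged cap comes away, it uncovers a good ligand, which will survive once the periodate is quenched. Efficient removal normally takes acid hydrolysis, so I cannot say how much will occur during your dialysis and coating. Against a weak starting signal, however, even modest exposure could outweigh the loss. Oxidation also leaves aldehydes that can retain proteins, although blocking should reduce that and your Fc-only wells should reveal it.

The treated wells may therefore be the brighter ones, perhaps considerably. If you developed until the faint mock wells looked respectable, you could saturate their partners. Mock minus treated would then be negative and compressed, hiding differences among lots. Even within range, it would combine sites destroyed with sites created, so it would not measure the original sugar-dependent binding. Equal coating would not protect you from this, and the known ligand only shows that the receptor works.

I think an increase is likely enough to plan around, though its size is uncertain. Run one kinetic pilot with treated and mock protein from every lot, and fix a common development time at which the brightest wells remain linear, being prepared for those to be the treated ones. Then report the two absorbances separately, using competition with free GalNAc in each to establish how much binding depends on sugar recognition.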